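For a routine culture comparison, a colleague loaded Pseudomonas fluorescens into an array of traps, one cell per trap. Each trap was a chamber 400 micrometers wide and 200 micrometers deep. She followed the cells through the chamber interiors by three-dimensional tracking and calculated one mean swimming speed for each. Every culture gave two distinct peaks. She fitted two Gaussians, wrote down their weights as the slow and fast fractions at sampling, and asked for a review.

Keep the analysis and report the fitted weights with uncertainty.

The concern with trapped bacteria arises when the enclosure is about the size of the cell. There, a capable swimmer can alternate between vigorous motion and prolonged slow spells, possibly because the walls interfere with its flagella. A single score can then mistake a slow spell for a slow cell, and each cell's motion must be examined in short windows before classification.

These chambers are hundreds of micrometers across, while the cells are only a few micrometers long and were tracked through the interior. The tight confinement behind that concern is absent, so there is no reason to rebuild the analysis around it.

The ordinary procedure is enough to finish the report.

1. Confirm the distance calibration and frame timing, and inspect a sample of tracks for localization errors.

2. Retain one mean speed per cell, so that long tracks do not count more than short ones. Apply the same quality criteria to slow and fast cells.

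3. Fit two Gaussians to each culture's speeds. Overlay the curves on the histogram, and check that different starting values lead to the same solution.

4. Report the weight of the lower component as the slow fraction and the other weight as the fast fraction. Include each component's mean and spread, and state how cells showing only Brownian motion were counted.

5. Resample cultures and then cells within cultures, refitting each time, to obtain confidence intervals. Display the individual culture estimates alongside the summary.

6. Record the chamber dimensions, medium, temperature, growth stage and tracking duration in the methods.

Her conclusion is appropriately limited to how the cells swam when sampled, and it can stand as written once the intervals are added.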